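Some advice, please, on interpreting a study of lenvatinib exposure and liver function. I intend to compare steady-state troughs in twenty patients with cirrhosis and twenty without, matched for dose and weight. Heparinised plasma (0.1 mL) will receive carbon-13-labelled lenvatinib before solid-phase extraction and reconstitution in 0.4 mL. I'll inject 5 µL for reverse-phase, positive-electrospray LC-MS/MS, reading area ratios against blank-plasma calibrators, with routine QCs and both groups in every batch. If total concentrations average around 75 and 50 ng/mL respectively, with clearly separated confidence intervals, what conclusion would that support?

Let's work out what reaches the instrument. At 50 to 75 ng/mL, our 0.1 mL contains 5 to 7.5 ng of drug. We inject one-eightieth, giving roughly 60 to 95 pg at full recovery. That is comfortably measurable and unlikely to saturate the detector, while a few nanograms in so little plasma will not exhaust an ordinary extraction cartridge.

Could cirrhotic plasma, with its extra bile acids and bilirubin, change ionisation enough to create the difference? We inject the cleaned extract of only 1.25 µL of plasma, and the carbon-13 standard co-elutes with the drug. If suppression halves one signal, it halves the other and leaves the ratio intact. Adding the standard before extraction covers recovery differences too. We would need a 50% shift in drug relative to its own labelled form in one group, which matrix effects are very unlikely to produce.

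Next we consider binding. Our concentrations are roughly 0.12 to 0.18 µM against several hundred micromolar albumin, so binding is nowhere near saturation. Lenvatinib is about 98 to 99% bound, though, and lower albumin in cirrhosis may raise the free fraction. For a low-extraction drug, that alone tends to lower total concentration, so it would not explain our increase. It does mean that the unbound difference could be larger than the one we measure.

We can conclude that, at matched dose and weight, these patients with cirrhosis really have total steady-state troughs about 50% higher, a difference of around 25 ng/mL. Reduced hepatic clearance is the likeliest explanation for a drug eliminated largely through the liver. We should report this as higher total trough exposure, since unbound concentration and exposure over the whole dosing interval need not rise by the same percentage.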